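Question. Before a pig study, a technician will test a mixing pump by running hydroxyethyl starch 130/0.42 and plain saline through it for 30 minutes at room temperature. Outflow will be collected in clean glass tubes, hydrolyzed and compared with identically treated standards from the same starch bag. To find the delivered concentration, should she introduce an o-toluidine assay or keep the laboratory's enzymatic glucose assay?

Model answer. Background glucose is the obvious worry, but plain saline contains none. A subtler issue is that a total is being inferred from one recognizable form, which fails if that form's share differs between sample and standard. Thus cells can stop binding antithrombin, which recognizes certain 3-O-sulfated sugar motifs, while keeping most of their 3-O-sulfate.

The enzyme detects only unsubstituted glucose. In pigs, this starch grows more substituted, probably by selective cleavage and clearance, and mostly before a 30-minute infusion ends. Total-glucose results then run about 15–30% above enzymatic ones from the first sample through four hours.

This outflow, however, meets neither amylase nor a kidney. It is undegraded starch identical to the calibrator, so the unseen fraction cancels. She should keep the enzymatic assay and read concentrations directly from her standard curve.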